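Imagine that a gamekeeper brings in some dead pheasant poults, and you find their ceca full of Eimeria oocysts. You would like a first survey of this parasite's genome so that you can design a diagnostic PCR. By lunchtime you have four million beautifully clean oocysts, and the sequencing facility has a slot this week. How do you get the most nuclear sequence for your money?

Most people would extract today, and the more patient would wait for sporulation. Both could spend nearly the whole run on DNA that isn't the parasite's.

What helps is several weeks of storage. Bird and bacterial DNA probably survives your cleaning and then slowly falls apart, while the oocyst protects its own. Five weeks can buy something like forty times the nuclear coverage, and most of that depth arrives well after the oocysts look finished.

So today, suspend them in 2% potassium dichromate and agitate at about 21°C. On day three, check sporulation, hoping for about 90%. Then, and this is the step that matters, keep incubating until week five. Stopping at 16 days might get you two-thirds of the coverage. Don't freeze them early, because that should stop the decay you want.

Won't mitochondria and apicoplasts take over meanwhile? No. Nuclear genomes go from two to eight per oocyst, and organelles remain a small share.

When the time comes, wash away the dichromate. Bleaching is sensible, though we can't assume it substitutes for waiting. Crack the walls with 0.5 mm glass beads, trying three 30-second bursts first, and extract.

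Now audit your yield. If the genome resembles that of E. tenella, a million sporulated oocysts hold about 0.5 µg, so yours hold 2 µg. Much more suggests foreign DNA, however good the absorbance ratios.

Run a shallow pilot. Depth is reads times trimmed length times nuclear fraction, divided by genome size, provisionally 53 Mb. After the full run, check mapping and classify what remains, remembering that a distant reference misses real parasite reads.

This advice has a slender basis in a chicken parasite, and an already pure preparation may gain little. Test yours weekly by qPCR on a conserved parasite nuclear target, and go ahead when copies per nanogram hold steady.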